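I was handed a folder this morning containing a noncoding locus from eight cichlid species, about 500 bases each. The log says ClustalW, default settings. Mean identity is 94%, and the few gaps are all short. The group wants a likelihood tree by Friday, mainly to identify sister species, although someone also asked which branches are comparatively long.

I'm tempted to model indels for extra signal, but where did these columns come from? ClustalW merges unrelated bases even in sequences this similar, and the model would read them as homologous. Its gain could become a small loss. I'll therefore call sister species with gaps as missing. I'll run the indel model separately for relative branch lengths, where its advantage can survive. Since that small topological margin is uncertain, I'll simulate matching families, remove the gaps, realign with our settings, and see which treatment recovers more true trees afterward.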